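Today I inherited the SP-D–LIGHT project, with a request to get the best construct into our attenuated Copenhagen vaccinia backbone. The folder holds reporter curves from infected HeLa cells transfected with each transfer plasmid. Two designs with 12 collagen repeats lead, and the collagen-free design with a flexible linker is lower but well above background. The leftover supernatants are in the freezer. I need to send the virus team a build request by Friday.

I am tempted to request the top two, but both contain collagen and could fail for the same reason. Such fusions can look fine from a plasmid and then be poorly expressed from the genome, with no change of cassette or cells. Perhaps collagen is hard to make when expression is concentrated in viral factories, though that is unproven. The evidence involves just one partner, so I need to check this for our constructs.

I will request the leader and the collagen-free linker design, built simultaneously. When the stocks have been sequenced and titred, I will infect HeLa cells side by side, holding multiplicity and harvest time constant.

My score will be the dilution factor giving a fixed, unsaturated reporter response. Running the freezer samples alongside will show whether the ratio between designs has flipped. A reducing blot for LIGHT should tell me whether any loss reflects low yield.

I will choose on activity per volume across repeated recombinant infections, and confirm replication against the empty vector before signing off.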